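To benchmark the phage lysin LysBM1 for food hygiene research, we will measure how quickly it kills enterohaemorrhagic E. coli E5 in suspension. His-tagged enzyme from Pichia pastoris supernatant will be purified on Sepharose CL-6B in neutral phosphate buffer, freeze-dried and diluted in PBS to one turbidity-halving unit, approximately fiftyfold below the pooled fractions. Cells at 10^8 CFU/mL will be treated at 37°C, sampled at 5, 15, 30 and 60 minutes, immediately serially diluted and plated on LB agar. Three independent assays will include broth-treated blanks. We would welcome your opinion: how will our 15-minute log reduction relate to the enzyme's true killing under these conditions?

One thing to consider is whether material carried over from the column could kill the cells and be credited to LysBM1. Your buffer is neutral phosphate, which E. coli tolerates well. Freeze-drying retains its salts, but the working solution ends up about fiftyfold more dilute than the pooled fractions. Even if elution involved 250 mM imidazole or 500 mM salt, only about 5 mM or 10 mM would remain. Neither would cause appreciable killing in 15 minutes at neutral pH.

A timed assay can also overstate killing if the enzyme keeps working after sampling. Here you start with only one turbidity-halving unit and dilute immediately. From 10^8 CFU/mL, a reduction of one to three logs would be counted at roughly hundredfold to ten-thousandfold dilution, leaving very little free activity on the plate. Some enzyme could stay bound to cells, but nothing here suggests enough delayed killing to shift the count materially. Carryover would matter mainly if survival were so low that you had to plate nearly undiluted samples.

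Finally, broth-treated blanks could grow while cells in PBS do not. Even immediate growth with a 20-minute doubling time would add only about 0.2 log by 15 minutes, and any lag would make it less. Comparing the blank with your starting count will show this, and the starting count is the better reference if the blank has risen, particularly by 60 minutes.

Your 15-minute log reduction should therefore be a fair estimate of the enzyme's true killing of E5 under these conditions, within ordinary plating error of roughly 0.1 to 0.2 log. If the outer membrane limits access and the reduction is small, that too is a true result. Report it for this dose, in PBS at 37°C and at 10^8 CFU/mL.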